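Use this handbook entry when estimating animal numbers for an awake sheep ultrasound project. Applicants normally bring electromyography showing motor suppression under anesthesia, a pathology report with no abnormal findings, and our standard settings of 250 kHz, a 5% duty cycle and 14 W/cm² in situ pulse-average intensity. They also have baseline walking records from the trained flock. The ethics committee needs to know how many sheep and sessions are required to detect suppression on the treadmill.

1. Schedule a tolerance pilot before calculating numbers. The standard intensity may cause head shaking or sudden movement in most awake sheep despite clean pathology, so a calculation based on it may describe an unusable experiment.
2. Expose each sheep for about ten seconds, reducing the intensity and repeating after any reaction. Record the level at which it stays settled, because individuals differ. Budget for 25–40% of the standard setting, and occasionally 10%. These ranges are tentative, and your pilot checks them.
3. Measure the effect at those levels, since they are the doses you will actually deliver. Randomize on-target, equal-intensity off-target and no-ultrasound walks, and discard unrelated movement seen on video. Anticipate a contralateral amplitude decrease of only several percent.
4. Calculate each sheep's on-target minus control difference in percentage change from baseline. With standard deviation s and smallest worthwhile difference d, start from n = 7.85 × (s/d)² for 80% power at a two-sided 5% level.
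5. Refine n with a paired t-test power calculation, because this approximation understates small samples.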